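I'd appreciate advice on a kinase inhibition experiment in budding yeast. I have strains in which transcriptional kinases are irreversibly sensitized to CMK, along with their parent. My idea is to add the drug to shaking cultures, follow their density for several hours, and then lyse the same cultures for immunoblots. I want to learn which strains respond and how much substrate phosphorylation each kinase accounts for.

Both of your readouts depend on one dose lasting for hours in broth. With sensitized Bur1, Ctk1 and Kin28, it doesn't. Phosphorylation falls within a quarter of an hour and recovers at least partly in about one cell cycle, despite covalent binding. Your final blot would understate inhibition, and a responsive strain could look insensitive by density.

Separate the two questions. For sensitivity, spot threefold dilutions of each strain and the parent on YPD agar with 10 µM CMK or DMSO. The drug blocks Bur1 and Kin28 strains there for days, while Ctk1 strains form smaller colonies, best seen at 16°C. For phosphorylation, use 20 µM CMK in liquid and harvest early.

Other labs' results are mixed, so run a pilot blot at 0, 15, 60 and 90 minutes, at your usual density and with the parent included. If the drop holds, one dose covers that period. For longer treatments, try fresh drug every 20–30 minutes in both strains, and blot to learn whether it helps. Otherwise, take your measurements at 15 minutes.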